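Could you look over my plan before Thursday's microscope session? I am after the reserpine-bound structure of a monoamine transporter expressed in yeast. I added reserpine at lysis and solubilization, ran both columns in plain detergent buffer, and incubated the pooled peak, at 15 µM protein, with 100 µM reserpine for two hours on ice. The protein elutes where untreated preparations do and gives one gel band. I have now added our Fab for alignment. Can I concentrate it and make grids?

Go ahead and freeze this sample. An empty pocket is a concern when a drug is supplied only during extraction and the protein then passes through drug-free columns. Even an inhibitor considered nearly irreversible in energized membranes can be missing after that. Your purified pool, however, was incubated with a more than sixfold excess of reserpine, which can bind without the proton gradient that normally speeds it up. You need no further dose.

1. Concentrate as usual. Reserpine loaded onto purified protein can stay bound through this step.
2. Spin out aggregates, prepare grids, and screen for thin ice and well-dispersed particles.
3. Collect and refine normally, using the Fab to help alignment.
4. Inspect the pocket before building reserpine. Labs have had mixed results with ligand loading, so let your own density confirm it.

Had the drug produced an earlier peak, you would have needed to check for a captured host complex before calling it bound or oligomeric. Your unchanged elution and single band give no reason for that detour.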